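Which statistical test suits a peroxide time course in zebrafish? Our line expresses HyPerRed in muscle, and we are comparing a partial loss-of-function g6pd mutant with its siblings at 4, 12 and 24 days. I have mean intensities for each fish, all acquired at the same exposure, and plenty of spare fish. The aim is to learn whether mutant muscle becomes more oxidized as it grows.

Before choosing a test, confirm that HyPerRed still works. Long-term impairment of antioxidant metabolism may silence sensors beyond normal age-related fading, so your most oxidized fish could look dimmest. This is thinly documented and needs checking in zebrafish.

At each age, compare mutants and siblings with nontransgenic fish, then add peroxide and look for brightening. Test genotype differences only where both groups are detectable and respond, and report how many of each were unmeasurable. Also stain day 24 muscle for 4-hydroxynonenal, which reveals lipid damage even if the reporter has failed.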